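# Di-rhamnolipid ions that coelute with mono-rhamnolipids

When you profile rhamnolipids by reversed-phase LC-MS with positive electrospray, two coeluting ions may differ by one rhamnosyl residue (146.058 Da). It is natural to report both compounds, or to call the heavier ion the parent and the lighter one its fragment. Yet in extracts of an Arctic *Pseudomonas* strain, weak di-rhamnolipid signals appear at the same retention times as the mono-rhamnolipids with the same lipid chains, although genuine pairs normally separate. The heavier ions even appear in molecular networks. Once purified, the material in these peaks is mono-rhamnolipid by NMR, with no detectable di-rhamnolipid. The coelution and network signals are less certain than the NMR identification.

The likely explanation is that electrospray can add a rhamnose as well as remove one. Sugar cleaved from some molecules in the source may attach to intact mono-rhamnolipids. This isn't proven, and real di-rhamnolipid traces could instead be unresolved on the column and too scarce for NMR.

Whichever explanation holds, don't assume that the heavier ion is the parent, or you may discard the real main product. Accurate mass, sugar losses in MS/MS and membership in a molecular network cannot show that a molecule existed before it entered the source.

Comparing retention times for each pair with identical chains is a workable way to flag suspect ions. To identify the main component, purifying the peak and counting anomeric signals by NMR works. A mono-rhamnolipid gives one, near 4.6–4.8 ppm for the proton and 99–100 ppm for the carbon.

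Within this strain, the heavier signals occur with more than one growth medium, and they coelute in both analytical and preparative runs. Their occurrence with other strains, other glycolipids or negative-ion mode isn't established, so don't assume those are exempt. Some *Pseudomonas* strains do make di-rhamnolipids, and one with its own peak at a standard's retention time should still be counted. The retention test cannot be used with direct infusion.

To check your system, run a mono- and di-rhamnolipid standard mixture and your extract on a gradient that resolves the standards, at similar mono-rhamnolipid loading. Overlay m/z 527.319 and 673.377, the sodium adducts of Rha-C10-C10 and Rha-Rha-C10-C10. A small 673 signal under the standard's resolved mono-rhamnolipid peak indicates that your instrument makes the heavier ion.

When a weak di-rhamnolipid signal lies only under its mono-rhamnolipid peak on a gradient that separates genuine pairs, report the mono-rhamnolipid and flag the heavier ion as a suspected artifact.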